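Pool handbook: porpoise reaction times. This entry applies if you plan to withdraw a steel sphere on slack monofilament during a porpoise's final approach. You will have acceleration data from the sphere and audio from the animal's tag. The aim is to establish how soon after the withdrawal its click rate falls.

1. Synchronise both records and stack click-aligned echoes, to see what reached the animal.
2. Mark acceleration onset, first echo change and range reversal. Onset can precede reversal by about 100 ms, so using it alone can double the latency.
3. Compare these marks across 10–20 pulls, because that figure rests on little evidence.
4. Do not assume that reversal is the cue. The gap may hold unnoticed tightening and rotation, or detectable movement as the sphere speeds up.
5. Report latency from each of the three marks.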